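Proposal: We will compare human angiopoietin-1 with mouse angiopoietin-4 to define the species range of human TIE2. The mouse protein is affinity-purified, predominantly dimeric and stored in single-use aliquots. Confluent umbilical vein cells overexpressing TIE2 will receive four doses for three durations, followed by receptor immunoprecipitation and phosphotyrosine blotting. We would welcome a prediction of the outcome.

Review: Every dose and duration relies on the same measurement, an average over responders and bystanders. Such averages scale a change down by the share of the signal that takes part. Kidney cells without Rac1, for instance, have excess RhoA activity shortly before dividing, but cells at other stages hide it in a mixed extract.

Your responders are defined by location. Mouse angiopoietin-4 activates TIE2 at cell-cell junctions, yet looks weak or inactive by blot, probably because most receptor remains unphosphorylated. For illustration, a fourfold rise in a tenth of the baseline signal reads as 1.3-fold overall. I expect clear angiopoietin-1 bands and marginal mouse lanes, possibly throughout the series, which would suggest a species restriction that isn't there.

Please base that claim on the junctional ratio of phosphorylated to total TIE2. Add confluent coverslips stimulated for one hour, with vehicle and angiopoietin-2 as further controls. Co-stain phospho-Tyr992 and total receptor, and image at identical, unsaturated settings. Select several hundred contacts per condition without consulting the phospho channel, and subtract background before dividing. Treat at least three independent experiments as the replicates, and score any reproducible rise over vehicle as activation.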